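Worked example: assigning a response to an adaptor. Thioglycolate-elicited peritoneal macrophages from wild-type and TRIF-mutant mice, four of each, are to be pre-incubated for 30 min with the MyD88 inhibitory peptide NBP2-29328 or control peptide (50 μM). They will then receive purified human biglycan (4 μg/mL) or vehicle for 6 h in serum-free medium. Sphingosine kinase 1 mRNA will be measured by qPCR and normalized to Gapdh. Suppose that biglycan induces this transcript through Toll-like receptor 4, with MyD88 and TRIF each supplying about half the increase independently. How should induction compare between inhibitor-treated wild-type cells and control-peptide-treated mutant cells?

I picture the wild-type macrophage meeting a peptide whose cell-penetrating sequence carries it inside within minutes. After half an hour at 50 μM, it should be available to interfere with MyD88 assembly when biglycan arrives. Could it still fail? It is a competitive decoy, so blockade may be incomplete, and macrophages degrade peptides. However, no washout is described, there are no serum proteases, and much of the decisive signalling happens early. Near-total failure is needed to hide MyD88's contribution, and modest leakage seems likelier. As a rough illustration, 80% blockade would leave 60% of the induction, against 50% in the mutant.

Meanwhile, the mutant cell signals through MyD88 alone. Both cells experience six hours without serum and a peptide carrier, so those stresses should largely cancel against their vehicle controls.

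I expect similar induction in the two groups, each retaining about half the increase seen in control-peptide-treated wild-type cells, with the inhibitor group perhaps slightly higher. A fivefold induction would thus become roughly threefold in each. The inhibitor-treated mutant cells should fall close to baseline, which would also confirm that the peptide worked.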